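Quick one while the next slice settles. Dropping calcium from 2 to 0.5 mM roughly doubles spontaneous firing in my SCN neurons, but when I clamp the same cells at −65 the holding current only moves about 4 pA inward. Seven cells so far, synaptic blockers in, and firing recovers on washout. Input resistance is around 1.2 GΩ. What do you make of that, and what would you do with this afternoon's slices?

Those results fit together well. Across 1.2 GΩ, 4 pA gives nearly 5 mV, plausibly enough to double an SCN neuron's firing. Low calcium could also lower spike threshold through reduced surface charge screening, or weaken calcium-activated potassium currents, and you'd miss both at −65.

This afternoon, test whether the current is sufficient. In 2 mM calcium, inject +2, +4 and +6 pA for 30 seconds each. Then switch to 0.5 mM, inject −4 pA or that cell's measured shift, and wash out. If injection mimics and cancels the effect, the small current is enough. If it falls short, compare threshold and afterhyperpolarization at matched firing rates, then try replacing the missing calcium with 1.5 mM extra magnesium to roughly preserve screening.

Note circadian time for each cell, since sodium leak is larger by day.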